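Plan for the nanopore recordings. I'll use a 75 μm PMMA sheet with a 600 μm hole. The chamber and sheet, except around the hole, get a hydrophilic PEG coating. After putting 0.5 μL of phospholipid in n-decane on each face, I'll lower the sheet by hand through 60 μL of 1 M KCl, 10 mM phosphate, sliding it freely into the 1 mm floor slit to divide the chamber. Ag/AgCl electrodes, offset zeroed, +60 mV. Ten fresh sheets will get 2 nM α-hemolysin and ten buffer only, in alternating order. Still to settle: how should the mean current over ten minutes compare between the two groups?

I picture a potassium ion as the sheet comes down. The lipid and decane may close the hole and thin to a bilayer, but the ion has other routes. A 75 μm sheet in a 1 mm slit leaves about 0.9 mm of clearance, and both surfaces are coated to stay wet. When the voltage comes on, the ion can simply travel under the sheet or around its edges.

Could the decane seal those routes? There is only 1 μL, and PEG favours water over oil, so I expect a continuous salt solution to persist throughout the recording.

How small would this leak need to be? One α-hemolysin pore conducts roughly 1 nS in 1 M KCl, giving about 60 pA at 60 mV, so I need a seal of gigaohms. With a conductivity near 10 S/m, a gap of these dimensions has a resistance of roughly hundreds to thousands of ohms. That allows tens to hundreds of microamps, around a million times one pore's current. Even a micron-thick film would swamp the signal, and zeroing the offset does not remove a conductance. Pores may insert, but their contribution would be invisible.

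I therefore expect no detectable difference between the groups. Both will show a huge leak current, probably saturating the amplifier. I would seal the sheet along the floor and walls with a gasket or grease, or use separate droplets in oil, then confirm gigaohm resistance and bilayer capacitance before adding protein. Only then should α-hemolysin raise the mean current, in steps of roughly 60 pA.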